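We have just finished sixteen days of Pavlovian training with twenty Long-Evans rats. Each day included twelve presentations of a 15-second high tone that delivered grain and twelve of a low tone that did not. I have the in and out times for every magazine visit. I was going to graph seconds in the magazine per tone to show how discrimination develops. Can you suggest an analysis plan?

Seconds alone can distort acquisition, since rats differ in style and may switch from quick visits to waiting as training proceeds. Give each trial an entry count, a percentage time and 15 minus first-entry latency, scoring empty trials zero. Taking one rat at a time, standardize these across all days and both tones together, and run principal component analysis. Graph the first component, signed toward approach, by tone and day, and publish the three original measures with it. This scoring has had little testing, so check that it separates the tones wherever that rat's raw curves do.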